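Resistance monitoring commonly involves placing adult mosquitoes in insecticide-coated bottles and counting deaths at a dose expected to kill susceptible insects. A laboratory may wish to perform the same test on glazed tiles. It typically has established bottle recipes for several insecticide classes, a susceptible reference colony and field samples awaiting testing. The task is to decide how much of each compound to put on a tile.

Equal doses per area give roughly equal effects in bottles and on tiles only for insecticides applied in plain acetone, such as pyrethroids, bendiocarb and pirimiphos-methyl. Neonicotinoids and flupyradifurone, which require the adjuvant MERO, can be about 10–200 times weaker on tiles, for reasons still unknown. Copying their bottle recipes creates false resistance.

Begin by expressing doses in mg/m², multiplying concentration in mg/ml by volume in ml and dividing by area in m². With 1.125 ml on a 15 × 15 cm tile, surface dose is 50 times the concentration.

For compounds requiring MERO, establish the adjuvant level next. Start at 2000 ppm in acetone, confirm tolerance with MERO-only controls, and use that diluent throughout. This choice precedes calibration because moving from 800 to 2000 ppm can strengthen clothianidin by tens of times on tiles, against only a few times in bottles.

Expose the susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m². Dry tiles for one hour, expose for 30 minutes and score at 24 hours. Clothianidin should kill half the insects somewhere near 1 mg/m², although this expectation has a narrow basis and serves only for range-finding. Add doses around the transition, and check that mortality levels off near 100% on independently coated batches, since these compounds behave inconsistently.

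Fit the curve and double the LC99.9, the concentration killing 99.9%, to obtain a provisional discriminating dose. Divide by 50 for the coating concentration in mg/ml. Thereafter, keep MERO, volume and timings unchanged.

Finally, test field samples alongside standard bottles, including susceptible controls in both formats, because briefly dried bottles can also underperform. Survival of the reference colony points to an assay fault. Topical application bypasses the surface and helps separate poor delivery from resistance. No tile discriminating doses are validated, so formal reports still rely on standard assays.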